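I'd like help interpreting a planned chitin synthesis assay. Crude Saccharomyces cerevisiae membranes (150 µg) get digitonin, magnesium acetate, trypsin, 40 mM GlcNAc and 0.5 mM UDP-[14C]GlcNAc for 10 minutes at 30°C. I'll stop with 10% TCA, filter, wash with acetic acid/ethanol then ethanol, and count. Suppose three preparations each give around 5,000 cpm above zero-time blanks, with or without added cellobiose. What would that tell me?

It would tell you that your membranes have reproducible chitin synthase activity, and that cellobiose, at the concentration tested, neither stimulates nor inhibits it detectably under these conditions.

With crude membranes, it is reasonable to ask whether the counts are really chitin, since UDP-GlcNAc also feeds dolichol-linked sugars and GPI anchor precursors. Those routes would have to supply a large share of the signal to hide a cellobiose effect, and that is very unlikely here. They depend on small pools of endogenous lipid acceptors, the early lipid products are largely removed by ethanol washing, and little label would reach glycoproteins without added GDP-mannose. Trypsin-activated chitin synthase, by contrast, adds sugar after sugar to an insoluble chain that stays on the filter. Unused substrate washes through, and your zero-time blanks account for what sticks. You can read the 5,000 cpm as chitin.

In trypsin-treated wild-type membranes, most of this activity normally comes from Chs1, so the result chiefly describes that enzyme. Free GlcNAc is itself an activator, so the precise finding is that cellobiose has no further effect in the presence of 40 mM GlcNAc.

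To report a rate, divide the net counts by the substrate's specific activity in cpm per nmol, then by 10 minutes and 0.15 mg of protein. The spread of the paired differences across your three preparations will show how small a cellobiose effect you can exclude.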